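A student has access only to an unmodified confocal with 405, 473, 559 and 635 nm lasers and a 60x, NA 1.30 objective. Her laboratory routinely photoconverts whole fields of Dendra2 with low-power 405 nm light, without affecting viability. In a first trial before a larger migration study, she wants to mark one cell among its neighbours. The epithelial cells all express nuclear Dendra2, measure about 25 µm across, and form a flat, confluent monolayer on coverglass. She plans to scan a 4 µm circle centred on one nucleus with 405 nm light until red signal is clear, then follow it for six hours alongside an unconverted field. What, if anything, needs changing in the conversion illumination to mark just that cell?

My first concern is that 405 nm conversion is a one-photon process, so it happens throughout the illumination cone, and the pinhole does nothing to confine it. In thick tissue that would mark cells above and below the target. Here the monolayer is flat, so there are no other nuclei in those positions.

Could the cone reach sideways into a neighbour? At NA 1.30, the outermost rays travel at roughly 60 to 75 degrees to the axis. About 3 µm above or below focus, they extend some 5 to 11 µm beyond the scanned circle, or 7 to 13 µm from its centre. Neighbouring nuclear centres should be about 25 µm away, putting their near edges at around 20 µm if I allow 10 µm per nucleus. That leaves a margin, and the light at the edge of the cone is greatly diluted anyway. Any that reaches neighbouring cytoplasm finds little to convert, because the Dendra2 is nuclear.

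Next I wonder whether a 4 µm circle marks enough. If the protein is mobile, red molecules will spread through that nucleus, and if it is chromatin-bound, she will get a red patch. Either identifies the cell, and she is scanning until the signal is clear. Six hours is short relative to the usual lifetime of the converted protein, and a division would only share it between the daughters.

The marked cell does receive violet light that the comparison field doesn't, so damage could matter. However, the laboratory already converts whole fields without loss of viability. Reaching a similar red signal should take a similar local dose, applied here to only part of one nucleus. As for imaging, intense 473 nm light can convert some Dendra2, but ordinary imaging should do so very weakly, and her unconverted field would reveal any accumulation.

I would change nothing in the conversion illumination. She should scan the 4 µm circle at the laboratory's usual low 405 nm power, stop when the red is clear, and follow the cell as planned.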